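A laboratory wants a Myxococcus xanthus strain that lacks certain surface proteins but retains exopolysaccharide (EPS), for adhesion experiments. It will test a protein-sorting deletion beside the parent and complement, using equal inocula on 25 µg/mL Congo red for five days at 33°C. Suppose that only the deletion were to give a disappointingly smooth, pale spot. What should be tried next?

Begin by asking what the test itself does to the cells. They spend days in the detecting reagent, so the result describes treated cells, whose performance may be well below their usual level. Fly researchers meet this with the actin marker Utrophin-GFP, which slows the migrating pupal fat cells it labels, probably by stabilizing their actin.

Here the marker is Congo red and the vulnerable process is growth. Ordinary staining concentrations can inhibit a mutant with a damaged envelope, leaving little material to bind dye. EPS is then underestimated, and the laboratory might abandon exactly the strain it wants. A healthy complement fits either explanation, since replacing the gene would also repair dye resistance.

The next experiment should separate survival from staining. Dense spots conceal losses, so plate tenfold dilutions on 1.5% agar with and without Congo red, in three replicates. Plating efficiency is the count with dye divided by the count without; the parent's efficiency divided by the mutant's gives fold sensitivity. Meanwhile, spot onto separate 0.5% agar plates with 50 µg/mL calcofluor white or 20 µg/mL trypan blue, including an EPS-deficient control. Lower either dose if it hinders growth. If survival falls on Congo red but both other stains match the parent, keep the strain as having no detectable EPS defect.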